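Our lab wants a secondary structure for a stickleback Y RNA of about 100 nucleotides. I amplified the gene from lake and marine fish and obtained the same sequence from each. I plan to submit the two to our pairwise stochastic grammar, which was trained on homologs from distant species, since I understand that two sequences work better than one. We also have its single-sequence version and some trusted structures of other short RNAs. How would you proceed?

Your second sequence offers no covariation and could make the prediction worse. Such grammars apparently learn to favor pairing at conserved sites, and your fish agree at every site. You would probably recover the same number of real pairs, mixed with more false ones.

Look in other fish species for a homolog of roughly 55–80% identity and fold the stickleback RNA with that. If none turns up, report the single-sequence prediction and regard the lake–marine fold as a control.

Not every model is known to behave this way, so try yours on the trusted structures. With both versions trained on the same data, predict each RNA singly, duplicated, and alongside a diverged relative. Scoring that RNA only, record the percentage of reference pairs found (sensitivity) and the percentage of predicted pairs that are right (positive predictive value). The warning sign is that duplication leaves the first steady while lowering the second, perhaps by five to ten points. Should sensitivity fall sharply, inspect the software instead.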